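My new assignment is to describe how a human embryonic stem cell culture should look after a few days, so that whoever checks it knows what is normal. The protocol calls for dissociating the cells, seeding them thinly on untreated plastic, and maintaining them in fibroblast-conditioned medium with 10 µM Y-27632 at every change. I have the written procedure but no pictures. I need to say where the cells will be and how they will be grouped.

Writing "expect floating clumps" would make a healthy culture look like a failure. I should predict mostly separate, attached cells that keep self-renewing. Beyond aiding survival, continuous ROCK inhibition loosens junctions that rely on myosin II and, with conditioned medium, allows attachment to untreated plastic. I must specify the whole combination, because substituting mTeSR leaves cells unattached, while adding Matrigel keeps them in colonies. Support for this is still slim, so I will inspect the dish surface on days 2–3 and confirm Oct3/4 and Nanog staining before circulating my description.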